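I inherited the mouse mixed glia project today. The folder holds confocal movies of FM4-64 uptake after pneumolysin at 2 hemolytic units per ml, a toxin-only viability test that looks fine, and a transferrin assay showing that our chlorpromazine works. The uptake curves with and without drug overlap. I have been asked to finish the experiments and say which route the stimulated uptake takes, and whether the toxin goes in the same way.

What I cannot find is any measure of damage in dishes that got both agents. Chlorpromazine can make an otherwise sublytic pneumolysin dose injurious, and its inhibition can disappear under those conditions. Leakage or repair might supply the extra signal, though neither is proven. The transferrin dishes had no toxin, so they would miss both. The evidence is too narrow to give me a safe dose, and hemolytic units transfer poorly between cells anyway.

First, I will titrate downward, using 2, 1, 0.5 and 0.25 units per ml. Each dose gets parallel vehicle, drug, toxin and combination dishes.

Second, I will score propidium iodide-positive cells over total cells in all of them during the uptake window. The combination count matters most, because it decides whether those overlapping curves mean anything.

Third, I will pick doses that clearly stimulate uptake, with fewer than about 5% of cells permeabilized and nothing added by the drug. If it sensitizes the glia, I will go lower and compare at matched cytotoxicity. If stimulation fades before the extra damage does, I need another inhibitor.

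Fourth, I will calculate R(t) = [F(t)/F(0)] with toxin ÷ [F(t)/F(0)] without toxin. For the combination, the denominator must come from chlorpromazine alone. I will compare areas under R(t) within each experiment.

Fifth, I will reconfirm drug activity and try dynasore and potassium depletion, each with its own damage counts. Removing calcium would be a poor shortcut, since that increases lysis too.

If the block is lost only where injury rises, I cannot assign a route from those doses. If the combination adds no injury, the negative result stands, and several validated perturbations failing across doses would make independence credible. Today I can write only that the drug did not reduce uptake at one dose.

The toxin's own entry needs a separate assay, because bulk membrane and toxin need not share a route.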